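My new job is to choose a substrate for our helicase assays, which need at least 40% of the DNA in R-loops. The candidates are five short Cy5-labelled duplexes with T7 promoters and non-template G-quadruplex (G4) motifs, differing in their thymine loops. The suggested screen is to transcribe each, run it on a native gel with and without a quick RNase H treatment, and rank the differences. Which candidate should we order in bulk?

The choice rests on the yields, and those differences could make me reject a good substrate. Such templates give a slower R-loop containing a DNA:RNA hybrid G4 and a faster one containing a DNA G4. Mild RNase H treatment removes the slower but only part of the faster, leaving most behind when loops are shortest. If a candidate were 50% R-loop and 15 percentage points survived, I'd score it at 35% and wrongly fail it. I need the undigested lane.

First, I'll establish which bands count. Transcription with 1 mM ITP plus 4 mM GMP instead of GTP prevents both R-loops. With 1 mM 7-deaza-GTP plus 4 mM GMP, only the slower is suppressed.

Second, I'll prepare a G4-only marker by cooling untranscribed DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It runs well below the R-loops. I'll exclude signal at that position, along with anything that persists with ITP, from my R-loop count.

Third, I'll check our enzyme on these templates, because labs don't all see the same resistance. Separate aliquots will get 2.5 U per 20 µL for 5 minutes at 25 °C or 15 to 30 minutes at 37 °C, and run beside no-enzyme samples and the marker. The warmer treatment can clear even short-loop R-loops.

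Fourth, I'll quench with about 0.08% SDS plus 10 mM EDTA just before loading. EDTA alone would strand some of the faster species in extra upper bands.

Finally, I'll excite Cy5 directly and calculate, for each undigested lane:

R-loop % = 100 × (faster band + slower band) / total lane DNA signal.

I'll accept subtraction only from a digest that clears both identified bands. Failing that, I'll rank the undigested percentages and order the highest-yielding candidate that reaches 40%.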